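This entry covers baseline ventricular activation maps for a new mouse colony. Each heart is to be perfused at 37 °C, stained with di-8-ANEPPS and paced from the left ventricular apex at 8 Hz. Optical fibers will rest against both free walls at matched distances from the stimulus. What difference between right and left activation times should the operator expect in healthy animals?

Most people first time each upstroke at half amplitude. Expect that to make some right ventricular sites look about 2 ms later than they really are, on top of any true delay. Their signals often rise sharply and then slowly, and the added height pushes back the halfway crossing.

1. Acquire at 10 kHz, because slow sampling can blur the two phases together.
2. View every upstroke and mark those with two phases, since the map alone will not reveal them.
3. Retime all sites at the peak of the Savitzky–Golay derivative. This selects the fast phase and cuts the average error at marked sites to about 1 ms.
4. Compare the maps rather than subtracting a standard offset, as these sizes are only a guide. If half-amplitude times trail only at marked sites, that part of the delay comes from the criterion.
5. Record unipolar electrograms at the same spots and time their steepest downstroke, because the remaining delay could be real.
6. File both maps. Enter a 1–3 ms delay at marked sites as conduction only when the electrograms agree.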